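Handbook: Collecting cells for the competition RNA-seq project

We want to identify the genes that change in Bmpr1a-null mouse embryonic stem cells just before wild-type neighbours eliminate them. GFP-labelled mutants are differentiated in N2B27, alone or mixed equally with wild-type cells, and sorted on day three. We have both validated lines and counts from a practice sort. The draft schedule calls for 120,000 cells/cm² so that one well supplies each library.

Seed near 20,000 total cells/cm² and pool wells to obtain enough RNA. Crowding protects the mutants, so the draft risks sequencing cells that are barely competing.

1. Pilot 10,000, 20,000 and 40,000 cells/cm², with monocultures at matching total densities. Findings differ between labs, and the density evidence covers one genotype, so confirm the trend here.
2. Feed daily with a fixed volume containing about 0.2 mM L-proline. Wild-type neighbours appear to increase mutant proline uptake, repressing the ATF4 stress response that keeps mutants alive. Packed wells probably run out of proline.
3. Avoid surplus proline, because an extra 0.5 mM causes apoptosis even in wild-type monocultures.
4. Count on days three and four, as competition starts around day three. Divide final by seeded numbers to obtain expansion, then calculate elimination = 1 − (mutant expansion in coculture / mutant expansion alone).
5. Adopt the density with the strongest elimination and healthy monocultures, since very sparse cells may grow poorly.
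6. Before submitting libraries, confirm that day-three mutant ATF4 is high alone and low in coculture. This indicates that your samples capture the intended contrast.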